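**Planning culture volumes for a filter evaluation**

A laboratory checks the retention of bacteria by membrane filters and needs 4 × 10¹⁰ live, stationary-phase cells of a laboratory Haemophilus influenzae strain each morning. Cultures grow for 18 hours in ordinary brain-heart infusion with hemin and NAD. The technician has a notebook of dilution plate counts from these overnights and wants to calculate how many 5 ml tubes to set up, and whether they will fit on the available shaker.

An overnight plate count records the cells that grew and then survived until sampling. H. influenzae acidifies its broth as it multiplies, so stationary cells spend hours in conditions more acidic than those at inoculation. The starting pH should therefore be chosen for survival at harvest before any volumes are fixed.

This organism grows well from pH 9.0, which gives about four times the 18-hour viable count of pH 7.5. The extra base probably neutralizes acidic waste. Planning from the notebook could thus commit the technician to four times as many tubes as necessary.

1. For each batch, dissolve 3.7 g of broth powder in 90 ml of water. Autoclave at 121 °C for 15 minutes and cool.
2. Adjust separate batches to pH 7.5, 8.5 and 9.0 with 1 M NaOh. Bring each to 100 ml and filter at 0.22 µm.
3. Immediately before use, add hemin to 10 µg/ml and NAD to 2 µg/ml, because alkali degrades NAD. Verify the pH on an aliquot.
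4. Inoculate 5 ml portions equally in vented tubes. Incubate at 37 °C, 5% CO₂ and 200 rpm.
5. At 18 hours, record the pH and plate dilutions on chocolate agar. Calculate CFU/ml as colonies × dilution factor ÷ ml plated. Optical density is unsuitable because dead cells contribute to it.
6. Run the comparison on three separate days and select the highest mean count.
7. Calculate tubes needed as 4 × 10¹⁰ ÷ (5 × CFU/ml), rounding up.

Support for pH 9.0 is limited to one strain background and harvest time, and it is not a proven optimum. Repeat the selection if the strain, medium, timing or atmosphere changes, and check whether growth pH affects retention. Do not use this approach with added ornithine, which decarboxylase-positive strains convert to putrescine, raising the pH and losing viability.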